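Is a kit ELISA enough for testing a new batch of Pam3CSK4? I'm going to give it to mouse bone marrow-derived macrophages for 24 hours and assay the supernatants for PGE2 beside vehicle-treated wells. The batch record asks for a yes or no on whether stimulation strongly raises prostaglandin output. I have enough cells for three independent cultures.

Yes, the ELISA is enough. The time to worry is when you need an absolute PGE2 concentration, for instance to match a synthetic dose. In cultures like yours, one kit reads notably higher than liquid chromatography with tandem mass spectrometry. Some labs find such a gap and others don't, so anyone needing that number should check both methods using shared samples and a known spike.

Your record only asks whether output goes up strongly. Neither proposed explanation for the gap, detection of related cyclooxygenase products or a calibration error, would reverse a large rise.

Seed equal numbers of cells, treat with Pam3CSK4 or vehicle in the same medium, and harvest everything at 24 hours. Assay both groups in duplicate on one plate with the kit's standards, diluting samples into the working range as needed. Correct for dilution and compare each stimulated culture with its own control, describing the readout as immunoreactive prostaglandin. If all three show a strong increase, pass the batch.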